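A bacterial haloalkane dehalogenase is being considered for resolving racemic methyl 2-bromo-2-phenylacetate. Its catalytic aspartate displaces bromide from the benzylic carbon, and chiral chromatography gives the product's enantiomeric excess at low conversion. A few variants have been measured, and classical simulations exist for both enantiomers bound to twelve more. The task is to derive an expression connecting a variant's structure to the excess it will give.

Peak areas reflect competing rates, so ee = (r − 1)/(r + 1), where r is their ratio. With rapidly equilibrating binding, r ≈ exp(ΔΔE/RT), where ΔΔE is the unwanted minus the wanted transition-state energy. Hence ee ≈ tanh(ΔΔE/2RT).

Substituting a ratio of attack-ready frames assumes those frames react equally easily. A phenyl on the attacked carbon can break that assumption through clashes and orbital alignment that develop during bonding, however long you sample.

Therefore, obtain ΔΔE by optimizing both transition states in a 300–350 atom DFT cluster. Transfer to dehalogenases is unproven, so check measured variants first.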